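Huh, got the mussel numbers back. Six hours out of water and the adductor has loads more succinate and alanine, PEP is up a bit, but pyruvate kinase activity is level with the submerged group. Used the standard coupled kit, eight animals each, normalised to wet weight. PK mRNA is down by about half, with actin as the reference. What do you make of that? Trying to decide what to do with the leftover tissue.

PK is probably inhibited in the animal, and the kit is hiding it. Succinate and alanine show the mussels went anaerobic. In that state, mussel PK is typically restrained by phosphorylation, alanine and falling pH, diverting PEP towards succinate. A kit with saturating PEP and diluted extract can miss all three. The mRNA drop is compatible, since protein would change little in six hours, though I'd check actin against two other references.

Spend the tissue on kinetics. Homogenise it cold in 50 mM imidazole at pH 7.0 with 25 to 50 mM NaF and 5 mM each of EDTA and EGTA to preserve phosphorylation, then spin and desalt. Using your own LDH-coupled mix, run about 0.02 to 5 mM PEP at pH 7.0, then 0 to 10 mM alanine at subsaturating PEP. Leave out fructose bisphosphate, which can override the inhibition.

Weaker PEP affinity or stronger alanine inhibition in the exposed group would suggest phosphorylation, and reversal by phosphatase, with the inhibitors removed, would confirm it. If the curves match, compare pH 6.6 and 7.2 at your measured alanine levels, since those changes alone may be enough.

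Pilot on a small pool from each group, and keep the rest at -80°C so you can test all sixteen animals under the most telling condition.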